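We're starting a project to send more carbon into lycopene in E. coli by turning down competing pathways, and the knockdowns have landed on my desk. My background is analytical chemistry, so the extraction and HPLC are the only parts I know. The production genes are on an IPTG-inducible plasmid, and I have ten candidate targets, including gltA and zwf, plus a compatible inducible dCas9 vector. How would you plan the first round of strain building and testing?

I'd screen single knockdowns with two guides per gene, leaving combinations for round two. First confirm that your producer makes measurable lycopene while carrying the dCas9 vector, ideally controlled by something other than IPTG.

- Design 20-base spacers beside NGG PAMs (assuming S. pyogenes dCas9) that pair with the coding strand early in each gene. Check EcoCyc for operons, since downstream genes get silenced too.
- Clone the guides in DH5α, sequence them, transform the producer and freeze glycerol stocks. Include a non-targeting guide as your baseline and a crtE guide, which should reduce the colour.
- Pilot those controls and gltA at zero, low and full dCas9 induction, because strong repression can stall growth.
- Screen three colonies per strain with both antibiotics at 30°C. Dilute overnights 1:100 with dCas9 inducer, add 0.1 mM IPTG at OD600 0.5, and harvest at 24 hours. Defined glycerol medium is a good start, since LB can mask metabolic effects.
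- Extract pellets with acetone in dim light, and report lycopene per litre and per unit biomass, so that sick cultures don't look like winners.

Allow about a month, then confirm the best three by RT-qPCR and try them in pairs. If the crtE control works but nothing improves yield, try overexpressing dxs and idi to increase precursor supply. Always start from fresh streaks, because pale nonproducers quickly take over.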